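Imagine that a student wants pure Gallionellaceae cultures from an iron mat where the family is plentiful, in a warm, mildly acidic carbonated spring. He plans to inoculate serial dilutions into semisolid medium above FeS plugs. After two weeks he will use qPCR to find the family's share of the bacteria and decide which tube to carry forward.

1. The medium above his plugs is semisolid. What does that mean for his result?

He should expect Gallionellaceae to account for less than one bacterial 16S copy in ten. Even his best tube will leave him many contaminants to eliminate.

2. What should he build instead, and why does it help?

He should let FeS agarose harden on one side of a plain agarose base in a tilted tube, then add liquid medium matched to the spring. The uncovered base forms a shelf, where the family reaches a large majority at high dilution. Liquid over a flat plug gives an intermediate share. The shelf's extra benefit probably comes from oxygen reaching settled cells, but protection from sulfide remains possible.

3. Will his best tube give him the mat's most abundant lineage?

It may not, because the culture can favor a different member of the family. He should screen shelf precipitates from 10^-4 to 10^-6 inocula, take the best through three or four dilution series to 10^-7, and confirm each isolate's purity and identity.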